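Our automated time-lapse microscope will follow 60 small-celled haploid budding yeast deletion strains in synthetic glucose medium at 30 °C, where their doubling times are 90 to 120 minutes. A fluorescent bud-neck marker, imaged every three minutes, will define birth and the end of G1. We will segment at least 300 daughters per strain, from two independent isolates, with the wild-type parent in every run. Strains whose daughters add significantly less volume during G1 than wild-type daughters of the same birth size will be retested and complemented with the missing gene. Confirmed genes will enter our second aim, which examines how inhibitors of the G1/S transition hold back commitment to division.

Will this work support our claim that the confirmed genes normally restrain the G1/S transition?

Volume added during G1 depends on both how long G1 lasts and how fast the cell grows. The claim concerns timing, so the readout supports it only as far as growth rates are comparable. Doubling times of 90 to 120 minutes look similar, but consider a daughter born at 25 fL that grows exponentially through a 40-minute G1. It adds about 9.0 fL at the faster rate and 6.5 fL at the slower one, a 28% deficit with no change in timing. Even with G1 lengthened to 50 minutes, the slower cell adds only 8.4 fL.

A strict size threshold would cancel this effect, because slow growers would wait until they reached the same volume. Yeast daughters compensate only partly, however, and budding size itself tends to fall with growth rate. With 300 cells per strain, even a modest remaining deficit could be significant. Choosing small strains increases the risk, since they include mutants in ribosome production and nutrient signaling.

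Secondary mutations are a lesser concern, because independent isolates and complementation tie the phenotype to the deletion. Those checks cannot resolve the growth problem, though, as restoring a growth gene would also restore the added volume.

The neck marker appears somewhat after commitment, so measured G1 includes a short interval beyond Start. That is acceptable for a screen followed by mechanistic work. Segmentation error also deserves thought, since a 3% error in radius becomes about 9% in volume, but comparison with wild type of the same birth size in the same run should cancel most of that bias.

As planned, the work is unlikely to support the claim for every confirmed gene, because some may simply promote growth. Before a gene enters the second aim, require that its deletion also shortens G1 in minutes at matched birth size, and that complementation restores the duration. The planned movies already contain these times. Strains that add less volume over an unchanged or longer G1 should remain unassigned.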